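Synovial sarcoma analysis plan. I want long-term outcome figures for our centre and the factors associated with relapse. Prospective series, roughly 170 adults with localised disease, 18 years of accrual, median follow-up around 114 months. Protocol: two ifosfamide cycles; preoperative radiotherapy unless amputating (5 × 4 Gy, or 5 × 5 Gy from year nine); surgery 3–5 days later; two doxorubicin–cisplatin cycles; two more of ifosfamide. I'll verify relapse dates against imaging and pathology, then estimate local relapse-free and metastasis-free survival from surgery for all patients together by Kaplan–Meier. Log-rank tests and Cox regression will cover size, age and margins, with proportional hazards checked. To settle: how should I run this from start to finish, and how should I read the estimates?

Let's start with how many events we have to spend. Among 170 patients we might see, very roughly, 70 with metastases and 25 to 30 with local relapse. That supports size, age and margins for metastasis, but nearly exhausts the information for local relapse. Follow-up of 114 months covers most relapses, although synovial sarcoma can recur after ten years, when our risk set is thinning.

Could pooling the radiotherapy doses mislead us? Taking α/β as 10 Gy, we move from about 23 to 31 Gy in 2 Gy equivalents. Suppose that cut local relapse from 20% to 13%. With similar numbers in each period, we would get about 16 to 17%, three or four points from either, against sampling uncertainty of roughly six points each way. Any effect on metastasis should be smaller. It would take a far larger gap to make pooling uninformative, and the average still describes what our centre achieved.

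Next, deaths may outnumber local relapses. If we count death as an event, Kaplan–Meier properly estimates the chance of being alive without local relapse. If we censored deaths, one minus that curve would overstate the proportion relapsing locally, probably by a few points, so this is a matter of defining the endpoint.

So we can go ahead with the pooled plan. We verify dates, start at surgery, count the relevant relapse or death as the event, and censor at last disease assessment, accounting for anyone who never reached surgery. We report five- and ten-year estimates with confidence intervals and numbers at risk, adding cumulative incidence for relapse alone. We then run the log-rank tests and Cox models, keeping size and age continuous in the latter, checking proportional hazards, and stratifying by period as a sensitivity check. We read the curves as our centre's outcomes for operated patients across both schedules, and the hazard ratios as prognostic associations, with wide intervals for local relapse.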